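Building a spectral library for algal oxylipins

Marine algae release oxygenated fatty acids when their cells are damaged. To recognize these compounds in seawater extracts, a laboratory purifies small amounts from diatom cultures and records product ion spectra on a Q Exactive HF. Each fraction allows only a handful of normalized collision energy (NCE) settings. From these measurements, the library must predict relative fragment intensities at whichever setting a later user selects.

Fragmentation patterns of lipid mediators on this instrument commonly remain level between NCE 10 and approximately 18. Algal oxylipins are chemically similar, so an evenly spaced series risks consuming scarce material on identical library entries. The boundary is not established for these compounds and must be measured.

Begin with replicate spectra at 10, 18 and 20, normalizing ions to the total in each scan. Agreement between the lower pair makes intermediate settings unnecessary, whereas disagreement calls for additional low points. Agreement throughout places the boundary higher. Retain one measurement inside the level region, concentrate the others directly above it, and widen the intervals thereafter. A boundary at 18 suggests the series 10, 18, 20, 22, 24, 27, 32 and 40.

Model each ion separately with a shifted, scaled log-normal curve, trying several starting values and omitting data below the boundary. Including those data can bend the curve away from the informative measurements.

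Store the boundary with each library entry. Supply fitted intensities only above it, and for settings within the plateau, show the measured plateau spectrum.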